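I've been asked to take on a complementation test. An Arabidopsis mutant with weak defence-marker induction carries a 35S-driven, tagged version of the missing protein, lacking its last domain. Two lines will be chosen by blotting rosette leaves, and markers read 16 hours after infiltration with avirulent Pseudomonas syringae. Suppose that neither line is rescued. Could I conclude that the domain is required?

I'd be treating "present beforehand" as "present when needed". A component can fail because it is defective or because it is scarce, and a stress that alters production or breakdown can make the second look like the first.

My selection blot describes uninfected leaves. After infiltration, 35S output sometimes declines, though other labs find it steady or higher, and no one knows why. A decline here could make me credit the domain with a role it doesn't have.

I must therefore check the 16-hour leaves themselves. I'll split them between markers and the gene's own transcript and protein, with untreated and mock controls and infection-stable references. Comparing with infected wild type needs an antibody to the shared region, since wild type has no tag. Reduced protein can still complement, but failed rescue implicates the domain only if enough protein remains during infection.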